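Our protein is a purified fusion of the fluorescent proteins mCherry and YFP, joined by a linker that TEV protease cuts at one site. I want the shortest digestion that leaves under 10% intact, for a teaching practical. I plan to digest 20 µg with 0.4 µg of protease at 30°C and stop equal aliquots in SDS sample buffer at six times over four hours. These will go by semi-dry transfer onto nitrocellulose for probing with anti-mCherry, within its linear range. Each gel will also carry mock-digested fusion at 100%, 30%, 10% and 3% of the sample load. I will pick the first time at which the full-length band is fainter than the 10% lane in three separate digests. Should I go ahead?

Semi-dry transfer never moves all the protein, and it can treat a fusion of roughly 55 kDa differently from fragments half that size. That would matter if you were calculating cleavage from the ratio of intact protein to product. You are instead comparing the full-length band with the same full-length protein on the same gel. If only 60% transfers, both sample and standard are scaled by 0.6, and the crossing point stays put. The same reasoning covers any difference in how well the antibody recognises fused and free mCherry.

Sample preparation is not perfectly gentle or complete either. Some mCherry breaks at its chromophore when heated in SDS, while fluorescent proteins can remain partly folded without heating. Either could take signal away from the expected position. However, your mock-digested standards should lose the same fraction in the same sample buffer, so this also cancels.

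Could the protease keep working after you stop an aliquot? You have a 1:50 ratio by mass, or about one enzyme per 25 substrate molecules, so sustained activity in waiting samples could make early times look too good. But TEV protease is readily denatured by SDS at sample buffer concentrations, and it is not one of the unusually resistant proteases that continue digesting there. Any cutting during a few seconds of mixing is trivial against a time course of hours.

Then there is the possibility that a small fraction of the fusion resists cleavage, or that the reaction slows near your threshold. You measure the remaining intact protein directly, so a plateau would be visible. The 30% and 3% lanes bracket the cutoff, detection is linear, and requiring three digests to pass protects against one patchy transfer. Six time points will locate the crossing only to the nearest sampled time, which is enough for scheduling a class.

I see no reason to change anything, and I am confident the comparison suits your practical. Go ahead with the digests.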